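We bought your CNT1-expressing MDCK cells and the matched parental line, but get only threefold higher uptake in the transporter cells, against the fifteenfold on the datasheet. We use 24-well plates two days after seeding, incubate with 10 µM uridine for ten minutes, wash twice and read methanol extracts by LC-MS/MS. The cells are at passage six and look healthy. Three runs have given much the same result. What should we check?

My best bet is that background uptake through the cells' own equilibrative nucleoside transporters (ENTs) is compressing the ratio, helped by the long incubation. Passage six is unlikely to be the problem. I would check these in order.

1. Block the ENTs, which can lower parental uptake and stop uridine leaking back out of the CNT1 cells. Compare no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR, which blocks ENT1) and 10 µM dipyridamole, added to both lines 15 minutes beforehand and during uptake. Dipyridamole blocks more completely, but with unlabelled uridine it can raise the control signal and shrink the ratio, possibly by trapping the cells' own uridine. This may not apply in MDCK, so choose by the ratio you measure.

2. Shorten the incubation. By ten minutes, CNT1 uptake may have levelled off while the parental cells catch up. Try 1, 2, 5 and 10 minutes and work in the linear range. Stop with three quick, ice-cold washes containing dipyridamole.

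3. Allow for what LC-MS/MS measures. Endogenous uridine raises both signals, while transported uridine disappears from view once phosphorylated. If wells without added uridine give a substantial peak, switch to stable isotope labelled uridine. Check whether the datasheet used radiolabel, which also counts metabolites and can give a larger ratio.

4. Confirm the buffer. CNT1 needs sodium, so use about 140 mM NaCl at pH 7.4 and 37 °C, and rinse off the medium first.

5. Consider expression and access. CNT1 is mainly apical in polarised MDCK cells, and two days may be early. Compare day two with day four, confirm that you are using the recommended selection, and normalise to protein in parallel wells.

The quickest test is two plates with both lines in triplicate at two minutes under the three inhibitor conditions, each with its own wells without uridine, plus wells with dipyridamole in which NMDG replaces sodium. A better ratio with an inhibitor implicates ENTs, while improvement without one points to timing. An inhibitor that raises the signal in wells without uridine is probably trapping endogenous uridine. Compare absolute uptake too, since a high parental signal suggests background, whereas little sodium-dependent uptake suggests weak CNT1 activity.

If sodium-dependent uptake stays low, thaw your earliest vial and repeat. Should that also fail, send us the lot number, raw values and protocol so we can investigate the batch.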